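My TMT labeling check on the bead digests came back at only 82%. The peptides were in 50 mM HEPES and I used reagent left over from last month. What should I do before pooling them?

Hold off pooling and relabel with fresh TMT, aiming for at least 95% and ideally 98 to 99%. The leftover reagent has probably hydrolysed, especially if it was stored in solution or opened cold.

First spot a little of each sample on pH paper. HEPES is fine, but residual acid from the digest can overwhelm 50 mM, so bring any low samples to pH 8.5 with 200 to 500 mM HEPES. If you have already quenched with hydroxylamine, or Tris, glycine or ammonium bicarbonate could have carried over from the beads, desalt on C18, dry and redissolve in 100 mM HEPES at pH 8.5.

Warm a new vial to room temperature before opening and dissolve it in anhydrous acetonitrile. Give each sample the same channel as before, at about 4 to 8 µg of TMT per µg of peptide, keeping the volume small and acetonitrile around 20 to 30%. Leave for an hour at room temperature.

Recheck an aliquot, searching with TMT as a variable modification on lysines and N-termini, and freeze the rest unquenched meanwhile. If a channel still lags, desalt it and repeat. Once all pass, quench with 0.3% hydroxylamine for 15 minutes and pool. Store spare reagent as dried single-use aliquots with desiccant at -80 °C.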